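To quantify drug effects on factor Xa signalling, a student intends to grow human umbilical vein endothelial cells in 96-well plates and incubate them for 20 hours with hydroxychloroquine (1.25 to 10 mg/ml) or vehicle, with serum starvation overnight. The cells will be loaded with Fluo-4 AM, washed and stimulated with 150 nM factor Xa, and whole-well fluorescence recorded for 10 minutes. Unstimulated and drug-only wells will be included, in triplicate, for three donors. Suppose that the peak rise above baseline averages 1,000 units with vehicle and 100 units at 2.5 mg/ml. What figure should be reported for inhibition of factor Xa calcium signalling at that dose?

The arithmetic gives 1 − 100/1,000, or 90%, but this measures inhibition only if both sets of wells contain comparable numbers of healthy, dye-loaded cells.

The dose makes that very unlikely. Hydroxychloroquine at 2.5 mg/ml is about 5.8 mM as the sulfate, roughly a thousand times therapeutic blood levels. The drug accumulates in lysosomes, and day-long exposure typically becomes toxic at tens to hundreds of micromolar. Twenty hours at millimolar levels, with serum starvation, should kill or detach most of these endothelial cells.

Detached cells are lost during washing, and damaged ones cannot retain Fluo-4 or maintain calcium stores. Losing about 90% of responsive cells would explain the entire result, and that is plausible here. Subtracting baseline or drug-only wells cannot correct for missing cells.

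No figure for inhibition of factor Xa signalling should be reported. The signal fell by 90%, most likely through cytotoxicity. The student should check whether µg/ml was intended, then repeat at roughly 1 to 30 µM, measuring viability and attached cell number in parallel. An ionomycin response would confirm dye loading, and histamine would test whether any inhibition is selective for factor Xa.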